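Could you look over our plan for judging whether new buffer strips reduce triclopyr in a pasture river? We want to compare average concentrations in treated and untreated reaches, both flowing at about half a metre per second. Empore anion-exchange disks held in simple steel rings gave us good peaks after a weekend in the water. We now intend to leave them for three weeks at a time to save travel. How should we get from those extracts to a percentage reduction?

Ordinarily you would divide mass by sampling rate and time, but that assumes an intact disk still accumulating linearly. Your exposed disks could start breaking down around day seven and be barely processable by week three. Their weekend performance only supports short screening, roughly one to four days. The breakdown time is not well established, so try spares in your river.

Fit 0.2 µm polyethersulfone membranes and run an uptake series on the complete samplers at representative flow and temperature. Replace the spiked water before a tenth is cleared, measuring it before and after. Fit M(t) = M∞(1 − exp(−kt)), take the mass-versus-time slope up to ln(2)/k, and divide by average water concentration to get Rs.

Please allow for extra trips. Depending on the herbicide, that half-time can be just six days despite the membrane. Stay out longer only if later points hardly move the slope, or your estimates will run low.

Deploy replicates simultaneously in both reaches and log their condition on recovery. Calculate C = M/(Rs × t), then express the difference as 100 × (1 − Ctreated/Cuntreated).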